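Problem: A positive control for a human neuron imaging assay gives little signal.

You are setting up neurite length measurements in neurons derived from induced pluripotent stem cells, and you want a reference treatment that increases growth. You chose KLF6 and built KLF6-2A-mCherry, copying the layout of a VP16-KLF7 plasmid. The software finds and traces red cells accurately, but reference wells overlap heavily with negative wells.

Switch to KLF6 with no tag and an intact stop codon, and identify transfected cells with an independent EGFP plasmid. Make the DNA mixture 20% reporter and 80% KLF6 or inert control, using the same total in every well.

Attaching 2A-mherry can abolish much of KLF6's ability to extend neurites, despite being tolerated by its relative VP16-KLF7, so the borrowed layout may be hiding a response. Support for this is sparse and comes from rat cells. Put both KLF6 versions on one plate before deciding whether your human neurons respond.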